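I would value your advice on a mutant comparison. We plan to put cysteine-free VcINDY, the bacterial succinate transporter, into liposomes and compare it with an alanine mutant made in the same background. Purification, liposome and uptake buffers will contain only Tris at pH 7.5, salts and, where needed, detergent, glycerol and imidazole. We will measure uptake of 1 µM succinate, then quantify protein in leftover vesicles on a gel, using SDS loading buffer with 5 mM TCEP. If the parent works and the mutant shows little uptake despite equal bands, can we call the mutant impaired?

Your TCEP enters only in the gel loading buffer, after transport has been measured. That timing settles the matter. When it is present during a liposome assay, 5 mM TCEP shuts down succinate uptake by cysteine-free VcINDY completely, and active protein appears dead. Your transporting vesicles will never be exposed to it, and a gel does not need active protein.

Reconstitute the parent and mutant side by side, with the same lipids and the same sodium gradient. Take early time points, subtract the counts from protein-free liposomes, and divide each initial slope by the amount of protein estimated from the gel. Repeat with independent preparations, as you would for any mutant, and express the mutant's rate as a fraction of the parent's.

A consistently low fraction, with an active parent and comparable incorporation, shows that the substitution impairs uptake under your conditions. Leave the loading buffer unchanged, run the experiment as planned, and report the mutant as impaired if that is what you see.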